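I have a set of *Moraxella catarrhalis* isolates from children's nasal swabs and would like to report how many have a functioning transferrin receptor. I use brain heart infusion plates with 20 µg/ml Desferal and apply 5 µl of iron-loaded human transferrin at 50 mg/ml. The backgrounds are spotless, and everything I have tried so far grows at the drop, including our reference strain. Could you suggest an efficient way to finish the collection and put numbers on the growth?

Change the Desferal concentration before continuing. At 20 µg/ml, this species can form a full patch without TbpA, probably using iron that escapes from transferrin. You could be counting receptor-defective isolates as positive despite those spotless backgrounds.

Request a *tbpA* knockout with its parent and titrate both from 10 to 50 µg/ml. Choose a level well inside the range where only the parent grows, and grows strongly. Expect that range to begin near 30, but verify it, since the figure comes from judging one strain background by eye. Until the knockout arrives, use 50 and label receptor dependence unverified.

Redo the earlier isolates too. Spread 100 µl of log-phase culture at OD600 0.05 without starving it, keep your present transferrin dose, and add buffer and non-host transferrin drops. Put the knockout in every batch, repeating with more chelator if it grows. For numbers, wash each patch into 1 ml of buffered saline and take OD600 on five or six replicates.

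Retest negative isolates at the low end of the valid range, because losing an accessory transporter such as CopB can also eliminate growth at the high end.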